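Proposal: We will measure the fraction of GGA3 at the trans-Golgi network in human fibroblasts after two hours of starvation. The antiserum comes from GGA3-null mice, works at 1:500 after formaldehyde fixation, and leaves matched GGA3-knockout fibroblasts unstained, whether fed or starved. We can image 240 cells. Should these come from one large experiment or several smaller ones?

Review: Replication helps only if the fluorescence belongs to the named protein, and this one has close relatives at the same address. Even a knockout host can make antibodies to the relatives it retains, and where the target is scarce, those could supply a convincing image. That is the risk with GGA1 in mouse dermal fibroblasts.

For that to happen here, staining would have to survive the removal of GGA3. Your matched knockout cells are blank in both conditions, so the signal can be read as GGA3.

Go ahead with four independent experiments, each with 30 fed and 30 starved cells. Keep acquisition settings fixed, and divide each cell's background-corrected trans-Golgi signal by its total. Average within each condition and experiment, then compare the four pairs of means.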